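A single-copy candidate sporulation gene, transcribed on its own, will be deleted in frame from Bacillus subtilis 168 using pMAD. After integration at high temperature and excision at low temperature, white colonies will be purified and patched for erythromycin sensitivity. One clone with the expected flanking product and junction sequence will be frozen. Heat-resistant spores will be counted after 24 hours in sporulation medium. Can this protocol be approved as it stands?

Most readers would ask about polarity, but the gene is transcribed alone, so there is no downstream operon partner to disrupt.

The weaker point is that every acceptance test is a proxy for the gene's disappearance. Proxies tied to one position, or to the tool used for removal, stay reassuring even when the target persists beyond their view.

Here the patches and colony colour report on pMAD, and the sequence reports on the original locus. A clone holding the gene elsewhere would satisfy them all. Were that copy expressed, spore counts could move toward wild type and hide a real defect. With only one clone frozen, there would be no disagreeing isolate to alert anyone.

Such copies can arise during pMAD deletion even though the starting strain has just one. Their origin and frequency are unknown, and there is no reason to assume that most clones carry one. Still, a knockout is unconfirmed until the gene itself has been sought, so amend the draft:

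1. Retain several independent, purified candidates, and label their stocks provisional.
2. Confirm the junction with primers outside the arms, and plasmid loss by backbone PCR.
3. Run a PCR with both primers inside the deleted stretch, excluding retained coding ends and regions shared with paralogs.
4. Control it with parental DNA, a reaction without template and an unrelated locus amplified from the same candidate DNA.
5. Restreak any positive, prepare new DNA and discard the clone if it is positive again.
6. Count spores only from clones with no internal product and satisfactory controls.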